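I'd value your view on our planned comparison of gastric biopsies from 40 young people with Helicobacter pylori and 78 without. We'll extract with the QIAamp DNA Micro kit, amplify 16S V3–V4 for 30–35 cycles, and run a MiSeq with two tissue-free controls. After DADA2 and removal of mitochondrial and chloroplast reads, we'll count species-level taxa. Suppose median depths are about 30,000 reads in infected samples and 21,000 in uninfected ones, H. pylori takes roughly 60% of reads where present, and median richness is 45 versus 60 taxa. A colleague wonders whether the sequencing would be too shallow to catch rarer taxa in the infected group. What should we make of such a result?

The relevant depth is what remains after H. pylori takes its share. Infected samples retain about 12,000 reads for other taxa, against 21,000 in uninfected samples, a difference of less than twofold. A taxon making up 0.1% of that remaining community would yield about 12 versus 21 reads, and one at 0.05% about six versus ten. Both would usually be detected.

Losses become important around 0.01–0.02%, where only a few reads are expected and DADA2 may discard them. For depth to explain the whole gap, roughly half of the 60 observed taxa would need to sit near that limit, since only some would be lost. That is unlikely in heavily amplified, low-biomass biopsies with a few dozen taxa, whose rarefaction curves generally flatten within several thousand reads. Depth could cost a few taxa, but probably not fifteen.

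Reagent DNA could also add taxa preferentially to the sparser uninfected biopsies. However, contamination sufficient to add fifteen per sample should leave recognisable sequences in the tissue-free controls, so it can be checked within the existing design.

The result is best read as lower detectable richness in infected biopsies, with shallow sequencing an unlikely explanation. To answer the colleague, remove H. pylori and evident contaminants, plot rarefaction curves, and compare richness at a common remaining depth, checking individually any samples with extreme H. pylori dominance. Most of the gap should persist, and deeper sequencing of the whole set is unlikely to be needed.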